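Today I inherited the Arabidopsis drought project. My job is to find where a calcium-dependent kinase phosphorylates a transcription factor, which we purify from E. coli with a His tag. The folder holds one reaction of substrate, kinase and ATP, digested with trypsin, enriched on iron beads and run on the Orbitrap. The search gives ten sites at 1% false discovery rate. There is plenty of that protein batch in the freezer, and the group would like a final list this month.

These spectra come from beads that concentrate any phosphopeptide in the digest, including traces our kinase never made. Phosphate could come from the host, a contaminating kinase or carryover, and the false discovery rate is silent about origin. Conceivably half my list is background. Experience varies between labs, so I have to measure ours.

Would one tube without kinase do? No, because background comes and goes. A site seen with probability p escapes n runs with probability (1 − p)^n. At p = 1/3, even three controls miss it 30% of the time. I need intensities as well as identifications.

So I will thaw that batch and run three ATP reactions with kinase and three without. All six get equal β-casein before digestion, then identical enrichment and searching, with controls injected first. I will extract each phosphopeptide's area in every run, identified or not, and divide by the β-casein signal.

I will credit the kinase only where the rise over controls repeats and clearly exceeds replicate scatter. The group's list will show the control results beside each site.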